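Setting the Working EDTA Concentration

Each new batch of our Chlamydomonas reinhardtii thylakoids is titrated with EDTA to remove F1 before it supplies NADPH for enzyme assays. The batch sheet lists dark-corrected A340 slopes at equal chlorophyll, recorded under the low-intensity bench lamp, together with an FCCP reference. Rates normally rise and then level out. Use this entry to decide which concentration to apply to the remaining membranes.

1. Take the lowest concentration on the plateau. This obvious choice is sound here because extra EDTA buys no activity.

2. Proceed without adding antennae. False plateaus arise in dimly lit cyanobacterial membranes, where EDTA removes phycobilisomes and thereby offsets the uncoupling gain. Chlamydomonas is a green alga and has none to lose.

3. Compare the chosen rate with the FCCP reference, since a large gap suggests residual F1 or membrane damage.

4. Treat the remaining membranes under identical conditions, so that the titration still applies, and record the dose.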